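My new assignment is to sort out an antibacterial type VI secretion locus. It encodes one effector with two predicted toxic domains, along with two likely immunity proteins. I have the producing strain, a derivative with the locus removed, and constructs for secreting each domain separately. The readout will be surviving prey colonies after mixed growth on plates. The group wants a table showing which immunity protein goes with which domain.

I can only see protection where there is killing, and the producer's species might survive a working domain even without immunity. How often is unclear, but it would hide an entire pair. Unless kin resolve both pairs, I'll repeat the mapping in another species, first checking its sensitivity by expressing each domain in the appropriate compartment. My attacker must lose its other antibacterial effectors while still secreting, or their killing will obscure protection. Then I'll deliver each domain into prey carrying neither, either or both candidates, pairing it with whichever gene alone rescues.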